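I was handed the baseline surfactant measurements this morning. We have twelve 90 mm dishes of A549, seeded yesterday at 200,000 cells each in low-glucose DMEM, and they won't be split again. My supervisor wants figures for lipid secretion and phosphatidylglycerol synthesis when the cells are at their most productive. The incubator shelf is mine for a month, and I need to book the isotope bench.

I need only the first week. Secretion per unit protein peaks near day 7, so I'll label with carbon-14 acetate over days 5–7 and divide total medium lipid counts by cell protein. Phosphatidylglycerol synthesis keeps falling and is nearly gone by day 25, so those dishes get labelled over days 2–4 for thin-layer chromatography. Waiting would bring growth arrest, stored lipid and rebounding surfactant protein A, but I won't schedule around those signs, because they accompany metabolic decline and death. Since the exact peak is uncertain, I'll check day 10 too.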